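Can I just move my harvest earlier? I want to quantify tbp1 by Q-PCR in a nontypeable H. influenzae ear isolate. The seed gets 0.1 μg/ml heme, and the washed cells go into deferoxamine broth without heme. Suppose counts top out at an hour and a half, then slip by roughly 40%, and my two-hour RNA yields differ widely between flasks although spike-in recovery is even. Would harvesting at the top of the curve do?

No. In starvation-sensitive strains, yields are already too erratic for Q-PCR when counts peak, even if the later loss is mild. The cause is too little heme in the seed, so raise that to 2 μg/ml. Grow it for two hours at 37°C, wash once, and starve as before. This preserves viability and gives consistent transcript data while leaving regulation evident. Plate every half hour until at least 40 minutes after your final harvest, and check the preceding RNA if counts drop. Change the seed and repeat the run.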